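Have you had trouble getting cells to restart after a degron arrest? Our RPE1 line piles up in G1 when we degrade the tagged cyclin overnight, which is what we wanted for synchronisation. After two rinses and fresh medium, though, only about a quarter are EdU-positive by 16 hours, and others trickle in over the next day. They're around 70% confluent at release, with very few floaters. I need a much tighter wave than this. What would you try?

A slow, ragged restart is a recognised problem, and I'd first suspect that lingering degrader is delaying the cyclin's return. I'd try a lower dose, a longer washout and sparser cells together. These are the causes in the order I'd consider them.

1. Two rinses may leave active drug behind. Use the lowest dose that holds the arrest, wash three times for five minutes in warm complete medium, and change it again at one and three hours. Replating also leaves behind drug on the plastic. Washout can be particularly slow with dTAG compounds, where excess free ligand for the relevant E3 ligase can help by competition.
2. The cells may be slipping into quiescence. RPE1 cells are contact inhibited, and 70% overall can mean crowded patches. Aim for 30 to 40% at release, with fresh 10% serum.
3. The arrest may be too long. Arrested cells keep growing and can accumulate p21, although this matters more after several days. Compare 12 hours with your current treatment, accepting a less complete arrest.

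To separate these, release sparse and 70% cultures side by side and blot for the cyclin at 0, 2, 4 and 8 hours, alongside untreated cells. If it stays low, put some of their medium on untreated tagged cells, where degradation would confirm carryover. If it returns promptly but phospho-Rb stays low, high p27 and better release in sparse wells point to quiescence, while high p21 suggests stress.

Add 1 µM EdU at release and fix wells every three hours up to 24 hours. If your 16-hour figure came from a short pulse, it could have missed early cells that had already finished S phase.

If the wave is still broad, switch to 150 to 200 nM palbociclib for about 24 hours in sparse cultures. RPE1 cells generally release well after thorough washing, with most entering S phase within roughly 4 to 12 hours.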